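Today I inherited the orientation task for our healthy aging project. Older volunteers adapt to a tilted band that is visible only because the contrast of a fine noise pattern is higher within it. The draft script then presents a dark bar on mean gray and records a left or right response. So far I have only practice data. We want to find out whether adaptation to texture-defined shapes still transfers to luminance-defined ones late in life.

I must first put the test bar on fresh noise with the adaptor's statistics and aperture, leaving out the band. Switching from noise to gray can weaken an aftereffect despite equal mean luminance, and I might blame that loss on age. Normalizing by bar-to-bar adaptation on gray would preserve the error.

I will keep gray and a dissimilar texture as equal-luminance comparisons, and add noise with a ragged clearing around the bar to check local interference. Every background gets an unadapted run, and I will counterbalance the adapted blocks.

From P(clockwise) = 1/(1 + exp(−a(x − b))), where x is orientation, I will take adapted minus baseline b for each background. My key result is the matched versus mismatched difference within each person, with bar-to-bar shifts for reference. A drop in a would warn me that noise makes the bar harder to judge.

The evidence behind this comes from few observers, so I will pilot bar contrast and estimate the benefit in our own volunteers.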